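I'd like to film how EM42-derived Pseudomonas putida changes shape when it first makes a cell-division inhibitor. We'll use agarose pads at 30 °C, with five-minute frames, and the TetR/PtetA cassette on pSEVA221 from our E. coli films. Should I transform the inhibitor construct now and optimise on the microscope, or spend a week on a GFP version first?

Your first frame is meant to show unaffected cells, on the strength of repression seen in another organism. Yet what looks disabled in one setting can work surprisingly well in another. A yeast Cdc5 kinase mutant that barely binds in vitro still docks on chromosomes in cells, possibly through its remaining contacts. If your inhibitor is likewise already at work, you'll miss the onset, or recover only transformants with broken constructs.

Spend the week. For unknown reasons, this cassette can be essentially constitutive in your lineage, low copy number notwithstanding. Other labs report working Tet versions, so the name can't tell you. With GFP in the identical cassette and backbone, run cytometry in both species at zero, one and two hours, with and without 0.5 µM anhydrotetracycline, including empty-vector cells. If uninduced cells are already bright, change or retune the regulator before filming.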